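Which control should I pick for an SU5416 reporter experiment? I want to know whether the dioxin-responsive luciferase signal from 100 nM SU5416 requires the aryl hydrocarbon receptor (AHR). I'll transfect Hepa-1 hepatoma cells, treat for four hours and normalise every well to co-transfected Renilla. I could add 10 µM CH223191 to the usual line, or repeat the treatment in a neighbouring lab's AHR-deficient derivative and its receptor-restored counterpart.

Best answer: The usual objection to comparing lines is unequal transfection, but your Renilla normalisation takes care of that.

What matters more is that one of your controls has to defeat the ligand, while the other takes away its target. Chemical blockade can vary greatly with the activator, even at an impressive concentration ratio, whereas a missing receptor is missing for every ligand. With CH223191 alone, you risk seeing a bright well and deciding that AHR isn't involved.

Borrow the lines. SU5416 binds AHR and requires it, but can largely escape this antagonist in short hepatoma assays, for reasons nobody has established. At your doses, I'd plan on 80 to 100% of the signal remaining, though that's a guess and not a measured range. Give each line vehicle or SU5416, and keep the four-hour reading, since the response can be gone by 24. Induction should disappear without AHR and return with it.

Experience with the antagonist is mixed across labs, so check it if you want it too. Titrate it against SU5416 beside 1 nM TCDD, and rely on it only for an agonist that it demonstrably inhibits in your cells.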